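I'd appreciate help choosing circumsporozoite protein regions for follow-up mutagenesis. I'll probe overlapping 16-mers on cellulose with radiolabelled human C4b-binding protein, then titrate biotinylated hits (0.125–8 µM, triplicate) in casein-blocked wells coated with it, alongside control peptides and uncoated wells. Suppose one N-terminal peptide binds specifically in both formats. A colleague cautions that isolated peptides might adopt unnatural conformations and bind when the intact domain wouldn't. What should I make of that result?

Let's start with what we have. The peptide binds when it is tethered and C4b-binding protein is free, and again with the arrangement reversed and a different label. Control peptides and uncoated wells make general stickiness or a support artefact unlikely.

Now we can weigh your colleague's concern. Both assays use the isolated peptide, so both could expose residues that the parent protein hides. For that to mislead us, the segment would have to be buried or held in an incompatible shape in the intact protein. That would be a serious worry in the compact, disulfide-bonded C-terminal thrombospondin-like domain. The N-terminal region, however, is largely flexible, with limited stable structure, so a 16-mer is a reasonable model of it. Some masking remains possible, but we have no particular reason to expect it, and the planned mutagenesis will test it directly.

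We should therefore treat the peptide as a credible linear binding site and put that N-terminal region first. We can use any signal from overlapping neighbours to narrow the core, scan it with alanine substitutions, and carry the disruptive changes into the recombinant N-terminal domain or full-length protein. Reduced binding relative to wild type would confirm that the site contributes in its normal context.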